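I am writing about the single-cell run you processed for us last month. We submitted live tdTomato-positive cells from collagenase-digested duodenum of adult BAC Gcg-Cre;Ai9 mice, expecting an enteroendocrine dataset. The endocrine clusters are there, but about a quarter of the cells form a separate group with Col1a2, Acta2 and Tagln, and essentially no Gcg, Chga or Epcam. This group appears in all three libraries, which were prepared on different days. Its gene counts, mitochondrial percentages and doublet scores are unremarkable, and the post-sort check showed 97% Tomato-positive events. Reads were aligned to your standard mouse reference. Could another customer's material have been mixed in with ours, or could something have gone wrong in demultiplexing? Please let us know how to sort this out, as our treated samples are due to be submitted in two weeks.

These are most likely your own cells. Besides endocrine cells, BAC Gcg-Cre labels myofibroblast-like or smooth-muscle-like cells in the villus cores of adult mice. Their origin is unsettled, but even brief Cre expression during development labels all descendants permanently, so they need not express Gcg now. Collagenase would release them along with the epithelium.

A mix-up or demultiplexing error is unlikely to add the same population to three independent preparations. Sort carryover is possible, but 97% purity fits poorly with a quarter of the cells, unless endocrine cells were heavily lost afterwards or the gate admitted dim, autofluorescent events.

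We suggest the following, which should fit within two weeks.

1. We can realign with the Ai9 transcript added, including its WPRE and 3′ end, as the standard reference lacks it. Reporter levels comparable to the endocrine clusters would support true labelling, although a few reads would not, since ambient RNA and unrecombined Ai9 can contribute some.
2. We can also check the index assignments and the other samples on the run, and compare Xist and Y-linked expression with the sex of your mice. Please send us their sexes and your sort files.
3. The decisive test is to section PFA-fixed duodenum from one of your adult mice and a Cre-negative Ai9 littermate, staining for EpCAM, GLP-1, αSMA and vimentin. Either mesenchymal marker alone can miss labelled cells, and some L cells express vimentin, so judge by position and shape too. Search many villus cores, as labelling is clustered. Tomato-positive spindle cells lacking EpCAM and GLP-1, only in the Cre-positive mouse, would confirm stromal recombination. If there are none, revisit the Tomato gate using that littermate.
4. Pilot a sort for live, single, EpCAM-positive, Tomato-positive cells, checking that EpCAM survives your digest. This should remove the group whether it reflects labelling or carryover. EDTA release of the epithelium is the fallback, though it may shift endocrine recovery.

Your existing endocrine data should remain usable once this cluster is excluded. If those libraries are the controls for your treated samples, keep the preparation unchanged, collect about a third more cells and remove the stroma computationally. Otherwise, add the EpCAM gate. Either way, include untreated mice in the new batch so that treatment can be separated from batch effects.

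If stromal labelling is confirmed, any floxed gene crossed to this driver may be deleted there too, so check separated epithelial and stromal fractions for recombination before attributing a phenotype to L cells.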